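Still broth cultures are meant to provide well-fed mats of filamentous microbes for metabolic comparisons. Yet mats keep growing after the free amino acids are nearly gone, so hunger can masquerade as a species difference.

Similarly, a label for new DNA should reveal replicating gut bacteria. In diluted fecal liquid almost none label, probably because it feeds them too poorly, and adding rich broth restores the signal. Both methods invite us to take nourishment for granted.

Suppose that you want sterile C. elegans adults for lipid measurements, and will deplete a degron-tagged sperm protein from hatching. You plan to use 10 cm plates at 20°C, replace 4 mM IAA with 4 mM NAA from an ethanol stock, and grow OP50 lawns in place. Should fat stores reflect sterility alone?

Your worms' nourishment is also assumed, although here the food may fail to grow in the first place. A sparse lawn, like spent broth, could alter metabolism, and you might blame sterility for lean animals.

Don't expect the swap to improve the lawn. At this dose, both auxins in ethanol support poorer growth than NAA's potassium salt, K-NAA, in water. Evidence is limited and the reason unknown, so treat form and solvent as variables. We suggest trying 16 mL of aqueous 250 mM K-NAA per liter and comparing lawns before adding worms. Because K-NAA and IAA can yield different phenotypes, and neither reliably wins, pilot both on sterility and fat, with matched solvent and untagged controls.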